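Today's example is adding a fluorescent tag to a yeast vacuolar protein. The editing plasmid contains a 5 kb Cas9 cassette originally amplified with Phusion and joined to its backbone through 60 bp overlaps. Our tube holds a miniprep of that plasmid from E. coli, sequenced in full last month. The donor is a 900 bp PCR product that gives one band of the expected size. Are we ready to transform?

Yes, we are. Long PCR products cause concern when yeast must assemble them directly, because they can lack terminal overlaps while looking normal on a gel. That is when you test their ends with short primers and consider another polymerase. Our cassette, however, already sits in a sequenced circle, so it has no ends to join. The donor is short enough for the ordinary gel check. Transform the plasmid with 500–1000 ng of donor, select for the marker, and confirm the tag by colony PCR as usual.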